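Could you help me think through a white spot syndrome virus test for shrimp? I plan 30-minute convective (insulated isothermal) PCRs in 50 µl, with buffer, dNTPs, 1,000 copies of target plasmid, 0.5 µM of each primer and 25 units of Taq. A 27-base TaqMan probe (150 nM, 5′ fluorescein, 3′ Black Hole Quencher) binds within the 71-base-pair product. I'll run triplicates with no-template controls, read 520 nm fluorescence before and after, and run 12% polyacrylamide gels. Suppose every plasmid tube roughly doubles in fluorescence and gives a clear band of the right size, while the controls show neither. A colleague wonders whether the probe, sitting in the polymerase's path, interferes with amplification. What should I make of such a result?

I start with what the probe does besides reporting. A bound 27-mer could stall an enzyme unable to remove it, but Taq's 5′ nuclease cuts it away during extension, which is what separates fluorescein from its quencher. At 150 nM, the probe is also outnumbered by each primer, and 25 units is abundant enzyme. Its 3′ quencher prevents it from priming, and it binds negligible magnesium. To matter here, it would have to keep the product below detection, yet every plasmid tube gives a clear band.

Could the other ingredients mimic success? Heat, buffer or that much Taq might damage the probe or change its brightness, and primer dimers can run near a 71-base-pair product. However, the controls share those ingredients and show neither signal, while 12% polyacrylamide resolves such short fragments well.

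I would take the result as successful, target-dependent amplification and detection at 1,000 copies, with no practically important interference from the probe. These endpoint readings could hide a modest slowing, so if your colleague wants that measured, compare gel yields with and without probe at lower copy numbers or shorter times. Otherwise, I would move on to a dilution series and shrimp extracts.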